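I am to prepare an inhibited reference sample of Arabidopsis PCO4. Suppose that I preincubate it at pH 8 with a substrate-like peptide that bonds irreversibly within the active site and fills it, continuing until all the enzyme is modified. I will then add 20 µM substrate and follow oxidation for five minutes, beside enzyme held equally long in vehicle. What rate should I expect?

The enzyme will meet a copy of its substrate before the real thing, and a protein can carry the imprint of one ligand into its encounter with the next. Unreactive mimics given a head start can make PCO4 several times faster, even when they inhibit on being added together with substrate. They probably leave behind a more active conformation.

For that to show up as extra product, though, the mimic has to leave and let substrate in. Mine is permanently attached, and there is no unmodified enzyme left to be stimulated. Whatever shape the protein adopts, its active site stays blocked.

I therefore expect little or no oxidation above background, while the vehicle sample turns over normally. I will preincubate as planned, start both reactions with substrate, and report the residual rate as a fraction of the vehicle rate.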